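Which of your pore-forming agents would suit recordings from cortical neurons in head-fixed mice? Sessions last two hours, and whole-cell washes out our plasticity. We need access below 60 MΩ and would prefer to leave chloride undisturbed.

Gramicidin is the one to use, from any supplier. Its pores pass monovalent cations but not chloride, and they retain the messengers that plasticity needs. The catch is access: expect roughly 50 to 100 MΩ in vivo, so only some cells will meet your limit.

Make a fresh 4 mg/ml stock in dry DMSO. Just before recording, dilute to 80 µg/ml in prefiltered internal at 37 °C, vortex and sonicate, and replace it every two hours. Use 4 to 5 MΩ pipettes and keep approach pressure low, because escaping gramicidin spoils seals. If sealing is poor, fill the very tip with plain internal and allow longer to perforate. Otherwise, change pipette if access is still above 100 MΩ 10 minutes after sealing, since slow patches in superficial cortex rarely become usable. That cutoff is approximate, so check it by logging access in your first attempts.

A KCl internal reveals rupture as a jump in GABA reversal towards 0 mV. Wait for access to plateau before taking your baseline, since continuing perforation can look like potentiation in voltage clamp.

If 60 MΩ is a firm limit, amphotericin B at about 200 µg/ml usually gives lower access. It passes some chloride, so use a gluconate internal with about 5 to 10 mM chloride, and protect it from light. Nystatin has the same drawback, and β-escin makes pores large enough to risk washout.

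I'd try gramicidin for a few sessions, accepting up to 80 MΩ if you work in current clamp. Switch to amphotericin if yield is poor, unless inhibition itself is what you're measuring.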